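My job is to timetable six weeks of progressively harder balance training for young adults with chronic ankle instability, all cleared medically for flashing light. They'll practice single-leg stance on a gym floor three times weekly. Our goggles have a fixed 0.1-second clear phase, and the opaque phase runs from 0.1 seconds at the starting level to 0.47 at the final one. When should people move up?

Photosensitivity has been dealt with by the screening. What bothers me is that "moving up" shifts two variables, and if one gets harsher while the other eases, the net demand can go either way. Our progression raises occlusion from 50% to 82.5% but cuts flicker from 5 Hz to 1.75 Hz. We might begin with the hardest exercise, then credit training for the steadier stance that follows.

I can't schedule these levels as increasing doses. Healthy sway has already flattened by about 50% occlusion, and unstable ankles may fare worse at the faster setting, though that evidence is preliminary and unexplained.

I'll first measure sway velocity at each setting, in counterbalanced order, with eyes-open and eyes-closed references. Unless a clear ranking appears, we'll keep one strobe setting and progress every two weeks from floor to firmer foam to softer foam, since softness does grade difficulty. I'll confirm that each step raises sway.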